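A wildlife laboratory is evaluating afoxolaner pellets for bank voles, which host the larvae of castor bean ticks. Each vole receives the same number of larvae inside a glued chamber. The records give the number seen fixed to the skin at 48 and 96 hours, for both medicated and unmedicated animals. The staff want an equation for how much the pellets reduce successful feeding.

Begin with what changes a visible count. Between inspections, N larvae newly attach or come into view, F previously seen larvae leave fully fed, and L disappear for other reasons. The first count minus the second is therefore F + L − N. Larvae that die in place contribute nothing to this difference.

Successful feeding, however, equals F + H, where H counts feeders missed at the first inspection. Two counts cannot separate these unknowns. On a medicated vole, F is small enough for N to cancel it, while H goes unrecorded. The difference can thus be zero despite real survivors, which inflates apparent protection.

The solution is to measure F + H directly. Let detached larvae fall into a water tray beneath each vole's own wire cage, and collect twice daily from infestation until feeding ends. Average the replete larvae per control vole (C) and medicated vole (T). The percentage reduction is 100 × (C − T) / C.

Recalculate with nymphs after molting to include delayed deaths. Treat voles as the replicates, because all larvae on one animal share its dose.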